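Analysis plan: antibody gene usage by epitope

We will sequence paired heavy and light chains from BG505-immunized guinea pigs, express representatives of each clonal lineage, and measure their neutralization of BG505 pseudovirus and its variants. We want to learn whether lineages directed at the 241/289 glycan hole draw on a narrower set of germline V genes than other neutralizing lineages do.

The gene comparison depends chiefly on correct epitope labels. We will not define hole lineages by failure against the 289 knock-in, P291S, because some guinea pig C3/V4 antibodies also fail against it. Including their genes could create a false association or dilute a real one.

First, each antibody will be titrated in duplicate against the parent, separate S241N, P291S and T465N viruses, and mutants at 339, 363, 392, 357–360 and 396. VRC01 will accompany every run. A mutant that markedly alters its potency will be checked before we use its data.

Second, we will label antibodies from their full profiles, with gene identities hidden.

- Loss against S241N and P291S, with most C3/V4 changes tolerated, will give a provisional hole label.
- Dependence on glycans 339/392 will support C3/V4, even when P291S eliminates activity.
- Loss at 357–360 or 396 without further evidence will be labeled C3-region, since those changes also impair C3/465 antibodies.
- A C3-region antibody that fails against T465N but largely tolerates both hole knock-ins will be tentatively labeled C3/465, as T465N has not been shown to separate these sites reliably. T465N loss alone will earn no label, because some macaque V1 and gp120/gp41 interface antibodies show it too.
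- Loss confined to P291S will be recorded as sensitivity with an unresolved epitope.

Third, P291S-sensitive antibodies in short supply will be tested against only the parent, the three knock-ins, N339A and the 357–360 mutant. They will qualify as hole candidates only if activity drops against S241N and persists against the last two.

Fourth, we will image a representative of each candidate hole lineage by negative-stain electron microscopy, because some fusion-peptide antibodies are also blocked by S241N.

Finally, we will tabulate V genes by epitope within each animal, counting each lineage once. Unresolved lineages will be listed separately, and only those with confirmed footprints will enter the hole group.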